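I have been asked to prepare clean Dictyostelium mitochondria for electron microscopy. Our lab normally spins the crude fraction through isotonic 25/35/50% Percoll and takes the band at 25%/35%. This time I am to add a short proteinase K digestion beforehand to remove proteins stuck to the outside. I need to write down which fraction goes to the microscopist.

Digestion removes little mass, but I cannot assume the band stays put. Attached membranes from other organelles probably act as floats, and cutting them loose can let intact mitochondria sink further. Treated Acanthamoeba mitochondria drop to 35%/50%, so our habitual cut could miss most of mine. Dictyostelium may shift less or not at all. I will spin digested and undigested portions side by side, save both interfaces separately, and choose by mitochondrial and contaminant markers. If the band is lower, I will inspect its membranes before calling it damaged.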